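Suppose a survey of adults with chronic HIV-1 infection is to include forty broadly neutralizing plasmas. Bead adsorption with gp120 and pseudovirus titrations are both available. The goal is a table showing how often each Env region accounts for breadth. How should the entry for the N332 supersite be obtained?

N332-dependent plasmas comprise S that gp120 strips readily and W that it depletes weakly. Screening by adsorption counts only S, understating the frequency by W/40. Laboratories get different answers for W, so measure your own. Both kinds lose titer when supersite glycans are missing, which gives a test that captures both. Titrate single and double knockouts against their parent viruses, taking an ID50 decrease beyond 2-fold in at least four backgrounds as a practical cutoff. Test all forty, and enter the positives divided by forty.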